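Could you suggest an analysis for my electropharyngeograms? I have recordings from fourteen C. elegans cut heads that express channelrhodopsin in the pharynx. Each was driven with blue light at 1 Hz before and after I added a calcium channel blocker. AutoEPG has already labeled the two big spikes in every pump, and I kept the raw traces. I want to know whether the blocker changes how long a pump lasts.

Plan on marking a third spike by hand. Your labels give E-to-R, which ends when the corpus repolarizes. The terminal bulb repolarizes later, at the small r spike, so its contraction could lengthen without moving R. Nemadipine-A, for instance, can lengthen paced wild-type pumps measured to r while E-to-R looks unchanged.

1. Have someone conceal the treatment labels, and drop the first five pumps of each train.
2. Confirm that E sits about 8 ms after light onset, following the photocurrent peak.
3. Search from R to the next pump for a small, recurring deflection with R's polarity. If it is unclear, record r as missing and never substitute R.
4. Calculate duration as t(r) − t(E). Report E-to-R and R-to-r too.
5. Compare each head's before and after means with a paired, two-sided test, and give the scorable fraction for both conditions.

Results differ between labs, so check your answer by filming the grinder in paced intact worms, timing from first movement to maximal displacement.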